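Less cytochrome c in the cytosol seems to mean less leakage from mitochondria. In microglia, the brain's immune cells, that reading can reverse the truth, probably because some lines ship more of the leaked protein out in vesicles.

Similarly, chilled mouse abdominal macrophages with little surface CD36, a fat transporter, can take up more fat than brighter cells once warm. They possibly hold extra transporter internally, out of the stain's reach. Both measurements may overlook protein that is elsewhere.

**Apply this.**

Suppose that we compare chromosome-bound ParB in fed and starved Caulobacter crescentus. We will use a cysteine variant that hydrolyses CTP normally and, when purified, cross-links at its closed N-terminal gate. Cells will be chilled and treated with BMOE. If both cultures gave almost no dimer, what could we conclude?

One interconverting form is standing in for the whole protein. Such a form can be scarce simply because molecules readily leave it.

| Case | Counted | Possibly missed |
|---|---|---|
| Microglia | Cytosolic protein | Exported protein |
| Macrophages | Surface CD36 | Internal CD36 |
| ParB | Closed clamps | Open, localized ParB |

The likely error is an underestimate, so we could conclude neither that ParB is unloaded nor that starvation has no effect.

In Bacillus subtilis, the equivalent T22C cross-link is barely detectable despite strong chromosome association. Many gates are apparently open, presumably through hydrolysis. The hydrolysis mutant E78Q closes largely without parS loading sites, so it fails as a loading reporter too.

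For Caulobacter this remains a suspicion. Test it by ChIP-qPCR with anti-ParB serum in both cultures, measuring recovery relative to input at parS, its flanks and a distant locus. Strong enrichment alongside a faint dimer would show that cross-linking misses associated protein.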